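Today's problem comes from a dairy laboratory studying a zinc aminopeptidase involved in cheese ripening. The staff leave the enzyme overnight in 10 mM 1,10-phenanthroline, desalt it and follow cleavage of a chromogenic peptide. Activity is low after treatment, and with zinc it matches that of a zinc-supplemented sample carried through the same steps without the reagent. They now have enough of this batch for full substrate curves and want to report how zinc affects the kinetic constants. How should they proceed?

They should keep phenanthroline and carry out the usual zinc add-back. The choice of chelator becomes a problem when the treatment leaves an enzyme unable to recover. That can happen with the collagenase T peptidase domain, where overnight phenanthroline causes a loss that zinc and calcium cannot repair, although the two together reverse EDTA treatment. Evidence across laboratories is mixed, which is why you check recovery on your own protein against a supplemented mock.

Our dairy group already has that information. Zinc brings their treated enzyme all the way back to the supplemented control. Lasting inactivation is therefore absent under these conditions, as it is for many zinc proteases, and changing reagents would only make work.

So let us go through the routine. First, divide the batch, and give one half the established overnight treatment and the other half solvent alone. Second, desalt both into the same buffer without added metal. Third, split each again and incubate with or without the zinc concentration that already works. Keep the buffer unchanged, since buffers differ in how much zinc they bind, and remember that excess zinc can inhibit.

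Fourth, measure initial rates at equal protein concentrations in matching assay buffers, with substrate levels running from well below Km to well above it. Subtract blanks without enzyme, use triplicates, and repeat the treatment on another day. Fifth, fit each curve to v = Vmax[S]/(Km + [S]). Report both constants with their uncertainties, and express Vmax relative to the mock that received zinc. If the depleted sample is too slow to define Km, say so instead of forcing a value.

The interpretation is the straightforward one. A Vmax that falls on zinc removal and returns on replacement, with similar Km, is consistent with zinc controlling how many enzyme molecules are active.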